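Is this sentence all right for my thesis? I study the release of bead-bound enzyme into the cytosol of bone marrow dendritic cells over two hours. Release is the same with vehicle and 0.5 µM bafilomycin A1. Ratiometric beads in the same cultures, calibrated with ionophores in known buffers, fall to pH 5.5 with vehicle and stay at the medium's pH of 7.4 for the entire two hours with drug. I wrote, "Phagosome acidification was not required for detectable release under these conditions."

Best answer: Yes, you can keep that sentence.

An unchanged result with bafilomycin becomes hard to interpret when the drug only weakens acidification, or when nobody knows how well it worked. In those cases a shallow pH drop might still be triggering release, and the claim has to be confined to strong acidification. How completely the drug works varies among reports, which is why it should be checked in the cells being used.

Your calibrated readings are that check. The treated phagosomes sat at 7.4 from beginning to end, while the vehicle readings show that the cells can acidify and that the probe responds. Release therefore went on in compartments that had not acidified, and the ordinary reading of your inhibitor experiment is correct. You have no leftover acidity to remove with a second agent.

Go ahead and plot release for the two conditions, give the difference with its confidence interval across independent cultures, and put the pH traces in the neighbouring panel. State the dose and the two-hour window in the legend, as you would for any inhibitor.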